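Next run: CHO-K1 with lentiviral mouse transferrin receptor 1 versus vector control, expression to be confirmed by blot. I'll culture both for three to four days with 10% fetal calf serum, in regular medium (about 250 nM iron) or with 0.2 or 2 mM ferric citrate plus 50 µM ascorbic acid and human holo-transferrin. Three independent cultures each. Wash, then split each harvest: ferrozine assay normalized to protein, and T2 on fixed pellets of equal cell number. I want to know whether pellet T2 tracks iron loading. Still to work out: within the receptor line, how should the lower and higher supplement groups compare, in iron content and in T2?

Let's start with how the iron gets in. Holo-transferrin enters through the receptor, a route that saturates, while ferric citrate, helped by ascorbate, also supplies iron independently of transferrin. Over several days the excess goes into ferritin and lysosomal stores, which speed transverse relaxation.

Could saturation make our two supplement groups look alike? That would need both routes to be nearly full at 0.2 mM. The receptor route may be, but uptake from citrate includes fluid-phase and adsorptive endocytosis, which should keep rising over a tenfold increase in supply. We should expect a clear increase, though not necessarily a proportional one.

Now suppose the blot and vector controls look fine, ferrozine and T2 agree, and our conclusion is still wrong. Working backwards, we reach the wash. Ferric citrate can form polymeric iron species at neutral pH, and anything stuck to the cells would count in both assays. To create the whole dose effect, though, surface deposits would have to account for nearly all the extra iron while internal stores stayed flat. Citrate and serum keep most of it dispersed, washing removes that fraction, and the cells have had days to take it up. Some overestimate at 2 mM is plausible, but a false ranking is unlikely. A brief cold exposure followed by the same wash would give us a rough measure of surface binding if we want to call the iron strictly intracellular.

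Within the receptor line, then, we expect the 2 mM group to contain clearly more iron per milligram of protein and to have a shorter T2 than the 0.2 mM group, which should lie closer to regular medium. With fixation and pellet packing matched, 1/T2 should rise roughly in line with measured iron. The vector cells will probably load substantially at 2 mM too, so this trend alone would not demonstrate a receptor effect.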